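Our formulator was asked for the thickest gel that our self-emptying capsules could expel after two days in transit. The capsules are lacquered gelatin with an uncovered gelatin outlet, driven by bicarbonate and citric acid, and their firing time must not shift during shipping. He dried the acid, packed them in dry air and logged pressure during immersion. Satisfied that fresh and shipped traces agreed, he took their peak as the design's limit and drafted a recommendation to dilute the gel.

The recommendation should wait, because matching traces can both be weak. Removing the acid's water slows gas generation, and an uncovered gelatin outlet probably deteriorates throughout that delay. Expect this to sacrifice over half the burst pressure, so his gel limit may be needlessly low.

Since timing must hold, he should retain dried acid (three nights under vacuum at 55 °C) and assembly and foil packing at 15–19% relative humidity, but shield the outlet. He should swap the lacquer next to the powder for a more water-permeable polyurethane, then dip body and outlet three times in 7% enteric polymer in ethanol, choosing one that dissolves above pH 5.5. The covering is essential and can double the pressure or better. The capsules then need 30 minutes in simulated gastric fluid before moving to intestinal fluid, since an hour risks shell rupture.

These conditions rest on limited bench work. He should measure at least five fresh and five shipped capsules of the revised design, then choose the gel from their absolute pressures.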